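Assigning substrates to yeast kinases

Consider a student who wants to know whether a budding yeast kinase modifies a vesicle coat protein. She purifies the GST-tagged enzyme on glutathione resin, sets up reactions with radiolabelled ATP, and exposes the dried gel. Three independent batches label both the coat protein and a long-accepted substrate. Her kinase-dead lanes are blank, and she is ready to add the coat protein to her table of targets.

A band records the activity of the whole preparation, and a GST fusion can phosphorylate proteins that the free kinase does not. Replicates repeat this effect, accepted substrates can look normal, and kinase-dead lanes are blank either way. Before assigning a target, cleave half a batch, remove GST and protease, and mock-treat the remainder. Compare equimolar amounts on both substrates within the linear range. An unchanged ratio of candidate to accepted substrate signal supports intrinsic activity. Losing only the candidate band shows dependence on the tagged preparation, whereas losing both suggests damage.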